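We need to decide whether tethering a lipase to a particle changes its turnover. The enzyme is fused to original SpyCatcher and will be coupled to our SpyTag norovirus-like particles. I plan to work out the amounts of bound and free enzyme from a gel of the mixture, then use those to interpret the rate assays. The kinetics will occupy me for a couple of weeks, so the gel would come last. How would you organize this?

The usual approach is to boil a sample now and run it later, but prolonged storage in SDS inflates apparent coupling with these partners. That comes from experience at the bench, not from published measurements. You would count free lipase as tethered and misassign its activity. A stored sample is usable only if it agrees with a fresh aliquot and separately boiled partners, mixed and stored likewise, yield no conjugate. Instead, sample the mixture when you assay it, boil and load immediately, and calculate bound enzyme from conjugate divided by total tagged capsid signal.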